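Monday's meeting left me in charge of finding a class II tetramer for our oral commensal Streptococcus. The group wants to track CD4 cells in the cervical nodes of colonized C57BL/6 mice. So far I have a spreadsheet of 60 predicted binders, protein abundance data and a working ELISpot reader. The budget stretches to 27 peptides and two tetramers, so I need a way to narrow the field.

My biggest decision is what goes into the mice. Whole bacteria would probably spread the response so thinly that I could discard a usable epitope. I'll expand the rare cells with peptides, then test processing with bacteria in the wells.

First I'll pick 27 candidates, favoring abundant surface or secreted proteins. Cleaved signal peptides move down the ranking, as do peptides with a strong second binding register, which would make a tetramer ambiguous.

That gives three pools of nine. Each mouse gets 100 µg of every peptide in its pool, subcutaneously, with 25 µg LPS in incomplete Freund's adjuvant. Controls get only the adjuvant mixture.

On day 12, I'll purify CD4 cells from draining nodes and spleen and plate 500,000 per well with 300,000 irradiated naive splenocytes. Separate wells receive subpools of three at 25 µg/mL per peptide, whole killed bacteria, no antigen, an irrelevant peptide or ConA. I'll titrate around 10⁸ bacteria for the best separation from controls. I'll develop for IFN-γ at about 46 hours, since IL-17A alone can miss useful epitopes.

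After subtracting no-antigen counts, I need both peptide and bacterial responses above those of adjuvant-only mice. Even a huge peptide response earns nothing alone, because that fragment may never be presented from the organism. Promising subpools go into new mice, followed by single peptides, since bacterial recall cannot tell me which pool member worked.

I expect most candidates to drop out, and a tetramer can still fail, so I'll order two. After oral colonization, I'll magnetically enrich binders from cervical nodes. I want more CD44-high CD4 binders than in sham-treated mice, with minimal CD8 staining.

Support for this approach is limited to one species in this mouse strain, and its sensitivity advantage is unmeasured. That last stain is my check that colonization really primes the cells I selected.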